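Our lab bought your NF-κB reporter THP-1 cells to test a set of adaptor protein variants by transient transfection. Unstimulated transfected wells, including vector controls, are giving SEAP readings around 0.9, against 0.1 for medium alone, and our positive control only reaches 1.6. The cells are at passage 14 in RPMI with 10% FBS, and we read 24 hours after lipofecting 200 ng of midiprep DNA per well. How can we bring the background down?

The likeliest cause is the plasmid DNA itself, which THP-1 cells sense through cGAS-STING, activating NF-κB. Midiprep endotoxin comes next, followed by lipid stress.

To separate these, compare untreated cells, lipid alone, DNA alone and complexes. Signal only with complexes indicates DNA sensing, so try 25 to 50 ng and rest the cells for 48 to 72 hours. Signal with DNA alone calls for an endotoxin-free prep, and with lipid alone, less reagent. If untreated cells are high, test for mycoplasma and thaw an earlier vial. Always replace the medium before stimulating, because SEAP accumulates.

If background persists, use modified mRNA or stable inducible lines, which also limit signaling from adaptor overexpression. For a quick plasmid screen, HEK293 reporter cells are easier, provided they support your pathway.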